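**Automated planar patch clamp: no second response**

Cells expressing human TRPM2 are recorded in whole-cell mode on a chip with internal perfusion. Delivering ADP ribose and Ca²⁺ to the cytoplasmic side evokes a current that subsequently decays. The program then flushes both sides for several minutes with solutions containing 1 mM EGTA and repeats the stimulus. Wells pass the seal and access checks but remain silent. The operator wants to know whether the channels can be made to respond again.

The usual fix is a longer EGTA flush, but this still leaves about 1 nM Ca²⁺, apparently enough to keep the tightly binding inactivated state trapped. Aim for low picomolar Ca²⁺ by perfusing internally with 10 mM CDTA at pH 7.1. Exclude Mg²⁺, which competes for the chelator, and ADP ribose, which stabilizes inactivation. Keep the outside buffered with EGTA, probe briefly, and expect only partial recovery. The evidence is qualitative and comes from excised patches, so verify internal exchange and compare equally long EGTA and CDTA flushes in one well.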